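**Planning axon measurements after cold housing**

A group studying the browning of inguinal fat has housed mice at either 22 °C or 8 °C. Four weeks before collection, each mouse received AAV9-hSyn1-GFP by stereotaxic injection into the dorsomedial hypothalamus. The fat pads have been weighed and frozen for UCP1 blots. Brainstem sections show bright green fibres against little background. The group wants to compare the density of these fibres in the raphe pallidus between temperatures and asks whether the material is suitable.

**Origin of the signal.** A fibre turns green when its parent neuron takes up the vector, transcribes the reporter from the supplied promoter and fills its axon with the protein. The image therefore shows only neurons in which both delivery and expression succeeded.

This becomes a problem when systemic AAV9-hSyn1 is used to label the nerves within inguinal white fat. There it can miss TH-positive and CGRP-positive axons despite their endogenous synapsin, anti-GFP does not restore them, and EF1α is the better starting promoter. Reports on peripheral labelling vary between laboratories, so anyone imaging those nerves should check coverage with both markers.

Here, the vector went directly into the brain, and the measured axons belong to central neurons, in which hSyn1 is well established. The fat supplies only a weight and a blot. Keep the vector and analyse the sections as usual.

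**Procedure**

1. Section each injection site and confirm that labelled cell bodies lie in the dorsomedial hypothalamus. Exclude misplaced injections by a rule fixed before unblinding.
2. Count the labelled cell bodies, since a larger injection yields more labelled axons regardless of temperature.
3. Select matching levels of the raphe pallidus using an atlas.
4. If fine branches are faint, apply anti-GFP to sections from all animals in the same run. Amplification is useful here because the neurons of interest express the reporter.
5. Acquire stacks with identical settings and avoid saturation. Use tissue without virus to set the background.
6. With group identities hidden, apply one threshold rule and divide the GFP-positive area by the area of the region.
7. Average sections within each mouse, account for the number of labelled cell bodies, and compare temperatures with the mouse as the experimental unit.

Report the result as the density of the labelled projection from the injected region. No change of promoter is needed.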